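Electroporation is meant to load RNA into tiny vesicles, which can be held on beads for handling. The beads adsorb RNA too, so pulsed and unpulsed samples look alike unless carrier RNA blocks the surface first.

Absorbents for collecting salmon mucus also keep some of the sample, probably by binding it. Wipes spare the antibody IgM but lose the immune protein C5, while gauze does the reverse.

Both show handling materials retaining what is being measured.

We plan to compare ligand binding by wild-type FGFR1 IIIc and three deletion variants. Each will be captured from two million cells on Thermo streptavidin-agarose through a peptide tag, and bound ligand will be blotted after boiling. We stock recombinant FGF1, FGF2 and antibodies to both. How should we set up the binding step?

Here too a dissolved molecule meets a large surface, where many weak contacts can add up.

- The resin matches the vesicle beads.
- The ligand matches the RNA, so sticking would make inactive variants seem active.
- The two FGFs match the mucus proteins, each needing its own test, though retention here raises the reading.

Choose FGF2. Although it is more basic, its recovery depends on receptor, whereas FGF1 can bind strongly to the resin itself. Add 5 µg for an hour at 4°C, and wash with lysis buffer containing 0.3% Nonidet P-40, then PBS. Confirm that identically treated empty beads retain much less than wild-type beads.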